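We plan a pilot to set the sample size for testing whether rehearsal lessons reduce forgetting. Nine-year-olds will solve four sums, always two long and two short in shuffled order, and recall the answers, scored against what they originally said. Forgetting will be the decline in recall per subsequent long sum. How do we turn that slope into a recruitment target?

Arithmetic slips are the obvious worry, but your scoring handles them. Look instead at whether your delay groups contain the same kinds of item, since anything else that lifts a score flatters the group with more of it. Short peptides overstate how much proteasomes splice proteins, for instance, probably because they yield proportionally more end fragments.

Your long-delay group is rich in short-sum answers. The slope will be too shallow, suggesting little forgetting for lessons to prevent and distorting your target.

Children recall long-sum answers worse even with position balanced, though their own sums don't lengthen their retention. Estimate that cost in the pilot by varying lengths independently, with zero to four long sums per list. Model own length and subsequent long sums separately, alongside child, position and session. Then simulate sample sizes using the smallest worthwhile reduction in the adjusted slope.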